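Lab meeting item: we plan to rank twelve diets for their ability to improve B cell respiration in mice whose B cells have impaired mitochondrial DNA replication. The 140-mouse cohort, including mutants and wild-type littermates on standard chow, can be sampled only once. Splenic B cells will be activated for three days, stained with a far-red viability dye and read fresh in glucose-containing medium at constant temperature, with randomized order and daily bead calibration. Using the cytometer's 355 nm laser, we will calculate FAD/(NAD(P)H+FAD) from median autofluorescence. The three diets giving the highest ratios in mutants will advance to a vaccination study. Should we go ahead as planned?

The ranking depends on a higher ratio meaning more respiration. A respiratory defect should raise NADH and lower the ratio, and rescue should reverse this, provided nothing else moves either signal.

The far-red dye should contribute little to the blue and green channels, while constant temperature, randomization and beads cover most drift. Fluorescent dietary compounds should be largely washed out or diluted during culture. Those same three days in a common medium could also erase a benefit that requires a continuing nutrient supply, so the assay favors diets that leave a lasting change in the cells.

The medium has another consequence. Glucose keeps the mutant cells alive, but it also supports vigorous glycolysis, NADH reoxidation through lactate production, and NADPH production through the pentose phosphate pathway. Since NADH and NADPH are indistinguishable here, much of the blue signal can vary independently of respiration. Activation also changes cell size and cofactor pools, so a diet that weakens activation or substrate supply could raise the ratio while lowering oxygen consumption.

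The flavin channel does not provide an independent correction. At 355 nm, NAD(P)H is strongly excited and its broad emission extends into the green, so some apparent FAD is spillover. Even perfectly separated signals would report the balance of reduction and oxidation, which does not determine the rate of electron flow. The chow-fed controls can show that the ratio separates genotypes, but cannot show that a diet shifts it by restoring respiration.

There is therefore a substantial risk of advancing the wrong three diets, with no chance to resample. The cohort should not be used as planned. Diets should instead be ranked by inhibitor-sensitive oxygen consumption per viable B cell, with autofluorescence as a secondary readout. Beforehand, a few spare mutants and littermates should be used to find the shortest activation at which that assay resolves the defect, limiting the time for dietary effects to fade.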